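Putting something into a cell has consequences apart from its designed function, and a control that never puts anything similar there cannot reveal them.

In yeast with faulty sphingolipid synthesis, the membrane-binding protein α-synuclein clusters while soluble controls remain dispersed. This looks distinctive until harmless fluorescent protein is anchored to the same membrane and clusters too. The cells have trouble with membrane cargo in general.

In prime editing, loss of a reporter protein tends to overstate how often a stop codon was installed. Bringing the DNA-nicking enzyme to the gene can lower protein without editing, for unknown reasons. Both cases need a control that reaches the same place but lacks the special function.

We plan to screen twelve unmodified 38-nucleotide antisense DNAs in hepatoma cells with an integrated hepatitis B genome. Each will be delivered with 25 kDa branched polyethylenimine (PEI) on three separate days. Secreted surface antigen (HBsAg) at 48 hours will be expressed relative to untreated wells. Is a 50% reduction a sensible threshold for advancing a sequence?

Base pairing is the special function here, and the PEI-DNA complex is the burden, like the membrane cargo or the enzyme on the gene. Untreated wells lack both, so all twelve candidates might pass without recognising anything.

The size of this background has to be learned by measurement. Expect branched PEI with non-targeting DNA of this length to leave only 40-50% of normal HBsAg, with viability and e antigen unchanged. PEI alone, free oligonucleotide and plasmid complexes will not show it.

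Put a non-targeting 38-mer complex on every plate, matching strandedness, backbone, dose and PEI-to-DNA mass ratio. Apply the threshold to 1 − T/C, where T is the candidate's signal and C is this control's, assuming that the effects multiply. If they were 20% and 45% of untreated, specific knockdown would be 56%, despite an apparent 80%. Report both values, and advance sequences that also lower their target RNA and work with a second carrier.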